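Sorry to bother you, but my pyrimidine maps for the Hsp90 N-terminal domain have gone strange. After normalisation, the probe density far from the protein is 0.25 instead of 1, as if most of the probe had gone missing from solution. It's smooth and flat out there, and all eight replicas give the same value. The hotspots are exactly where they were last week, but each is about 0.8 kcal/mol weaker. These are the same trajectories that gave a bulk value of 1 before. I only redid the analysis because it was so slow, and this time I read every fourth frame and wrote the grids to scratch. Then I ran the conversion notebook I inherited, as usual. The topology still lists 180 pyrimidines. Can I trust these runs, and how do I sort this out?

Your runs are fine. Almost certainly, the notebook is dividing counts from a quarter of the frames by the original frame count. That makes every density four times too low, and RT ln 4 is 0.82 kcal/mol at 300 K, matching your shift.

1. Find where the notebook sets the frame count or expected bulk count per voxel. It may be hard-coded, calculated from the run length, or read from the full trajectory.
2. Compare that with the number of frames you actually read. If the raw grid captures all the probes, its sum divided by 180, and by the atoms counted per probe, gives that number.
3. Enter the correct value, restart the kernel and rerun from the raw grids on scratch. Bulk should return to 1 and the hotspots to last week's values, with slightly more noise.
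4. If the notebook's count is already right, look for the same mistake in the gridding script, or for the stride being applied twice.

If you need maps today, multiply the densities by four and recalculate the free energies. To prevent a repeat, save the frame count with each grid and have the notebook read it and warn when bulk strays from 1. Copy the grids off scratch before it gets purged, too.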